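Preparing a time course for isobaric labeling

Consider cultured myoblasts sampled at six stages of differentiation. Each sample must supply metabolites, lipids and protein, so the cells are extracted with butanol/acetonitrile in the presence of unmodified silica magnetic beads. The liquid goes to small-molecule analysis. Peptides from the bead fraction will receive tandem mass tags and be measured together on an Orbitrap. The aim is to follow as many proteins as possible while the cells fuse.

A tag can label only a peptide that has left the beads. Conventional trypsin, applied overnight at room temperature, performs relatively poorly on this material, possibly because it cannot penetrate the aggregates. A short digestion at 60 °C with heat-stable rapid trypsin can be expected to identify about a quarter more proteins.

Each sample receives 420 µL of cold 3:1 n-butanol:acetonitrile and 80 µL of aqueous beads, at ten parts beads to one part protein. After five minutes of cold sonication and five on ice, the extract is removed on a magnet. Beads holding 100 µg of protein are dispersed in 100 µL of rapid digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide.

The decisive step follows. Rapid trypsin is added at an enzyme-to-protein ratio of 1:10 for 40 minutes, or 1:25 for 60 minutes, with mixing at 1,000 rpm and 60 °C. The lower dose uses 60% less enzyme at little cost in depth, and continuing to 90 minutes offers no benefit. Ordinary trypsin should not be presumed stable at this temperature. The supernatant is then acidified with 50 µL of 2.5% trifluoroacetic acid and desalted before labeling.

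Digests are customarily graded by missed cleavages, but here that criterion can reverse the proper ranking. An overnight digest may cut the accessible fraction very completely and still reveal the fewest proteins. Identifications, sequence coverage and quantitative reproducibility are better guides.

Support for this procedure is limited and applies to the enzyme, dose, buffer and temperature together. It does not establish that long incubation is itself harmful. Before committing labels, run about four unlabeled replicates of each digest at equal input, including overnight digestion at 37 °C if that untested alternative is of interest.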